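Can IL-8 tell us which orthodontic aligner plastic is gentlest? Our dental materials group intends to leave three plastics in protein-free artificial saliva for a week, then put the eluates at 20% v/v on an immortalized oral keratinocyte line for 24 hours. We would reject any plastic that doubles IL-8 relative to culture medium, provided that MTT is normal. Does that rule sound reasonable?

That rule could reject all three plastics because of the soaking liquid. Protein-free DIN 53160-1 saliva at 5–20% pushes IL-8 up with dose, by as much as roughly 15-fold, in primary oral epithelial monolayers in EpiLife. Their MTT stays normal throughout. The response isn't established for your line, but even a much smaller one would cross your twofold threshold.

Start with saliva stored for the same week without plastic. Test it at 5, 10, 15 and 20% against medium, reading IL-8 and viability. Also give a known inducer with and without saliva, so that you can distinguish a clean blank from a blocked response.

If the blank responds, move to 3D EpiOral if you can, since even undiluted saliva gives no consistent IL-8 elevation there. Check it with 20–100% apical blanks against buffer and air-exposed tissues. If you're tied to the line, a lower percentage or elution in medium is worth trying first, though either needs retesting.

Settle the fluid, its percentage and the model from those measurements, then score each plastic against plastic-free saliva at the same percentage.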